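One mouse line carries extra DNA in its Atf4 gene, intended to do nothing until the enzyme Cre deletes the gene. But the insertion disrupts splicing, so controls with two copies already lack the protein. Deletion appears to have no effect, and it takes a wild-type mouse to reveal why.

Any control that has already moved toward the treated state leaves less difference to detect.

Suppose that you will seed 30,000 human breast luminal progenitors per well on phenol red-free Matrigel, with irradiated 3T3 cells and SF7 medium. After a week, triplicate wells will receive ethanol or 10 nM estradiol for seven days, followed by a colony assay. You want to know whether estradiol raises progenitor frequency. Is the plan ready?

Here too, the control contains something assumed to be passive that could do the treatment's work in advance.

| Mouse | Culture |
|---|---|
| Deletion by Cre | Estradiol |
| Inserted DNA | Fibroblasts |
| Protein already lost | Frequency already raised |
| Wild type | Feeder-free vehicle wells |

The match is partial, since the culture may still respond a little. Fibroblasts can nearly double frequency unaided, probably explaining why a twofold hormone effect can dwindle to a tenth or so above vehicle. Evidence is thin and labs disagree, so check your vehicle wells against the sorted input.

Revise the plan by seeding 50,000 progenitors alone on 50 µL of Matrigel. Precultured cells persist at this density, but pilot uncultured ones. Save feeders for the colony assay. In spare gels, measure PGR, GREB1, H19 and ESR1 after 24 hours of hormone, and perhaps on day seven. PGR usually rises, but flat PGR and TFF1 alone don't disqualify a culture.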